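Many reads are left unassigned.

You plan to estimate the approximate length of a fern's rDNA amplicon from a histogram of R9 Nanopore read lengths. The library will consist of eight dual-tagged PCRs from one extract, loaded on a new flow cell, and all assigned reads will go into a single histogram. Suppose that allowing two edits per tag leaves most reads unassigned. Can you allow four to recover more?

Loose tag matching can put noisy reads into the wrong sample, even when the tags are well separated. This matters when different specimens share a run and each needs its own accurate consensus. For Peperomia plants in a taxonomically broad pool, moving from two edits to four raises mean consensus error about tenfold. Such work calls for two edits, or three after checking, with extra depth coming from more sequencing.

Here, every tag pair marks the same extract, and the new flow cell holds no earlier library. A read assigned to the wrong PCR still comes from the right material and ends up in the same histogram. You are not calling a consensus either, so there is no consensus accuracy to lose. Ordinary read errors will not hide the approximate position of a peak several kilobases long.

Go ahead and allow four edits. Apply your normal quality filter, merge the eight sets of reads, and take the amplicon length from the main full-length peak.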